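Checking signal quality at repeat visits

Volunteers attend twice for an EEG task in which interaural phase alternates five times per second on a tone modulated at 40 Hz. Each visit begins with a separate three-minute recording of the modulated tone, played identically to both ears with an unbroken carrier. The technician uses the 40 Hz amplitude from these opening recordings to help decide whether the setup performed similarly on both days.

Use the normal comparison. During periodic phase alternation, response harmonics may inflate the 40 Hz peak, making 80 Hz modulation a safer check. These opening recordings contain no alternation, so that concern does not apply.

1. Cut equal numbers of clean, envelope-aligned, two-second epochs, so that both visits receive equal averaging.
2. Average their complex spectra to reduce random noise, then read the 40 Hz magnitude.
3. Compare amplitudes and neighboring noise between visits. Investigate large discrepancies, because electrode contact, earphone fit or alertness may have changed.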